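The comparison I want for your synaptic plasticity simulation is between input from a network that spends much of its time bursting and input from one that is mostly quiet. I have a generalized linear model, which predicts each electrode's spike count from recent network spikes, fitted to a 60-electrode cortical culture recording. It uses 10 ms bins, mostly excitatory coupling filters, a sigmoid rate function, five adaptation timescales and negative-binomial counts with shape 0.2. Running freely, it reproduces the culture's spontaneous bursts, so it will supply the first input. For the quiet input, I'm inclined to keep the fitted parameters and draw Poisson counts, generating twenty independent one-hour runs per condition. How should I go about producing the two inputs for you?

Switching to Poisson counts leaves the expected count for any given spike history unchanged, so the excitatory feedback is as strong as before. It would quiet the network only if bursts depended on the extra variance you remove.

With shape 0.2, the variance is the mean plus five times the mean squared. At an illustrative resting count of 0.01 per bin, that is just 5% above Poisson, and at 0.1 it is 50% above. Most of the fluctuation between bursts would therefore remain, with sixty coupled electrodes ready to amplify it. The distributions separate once activity climbs. At a mean of one, the negative binomial gives zero spikes about 70% of the time, against 37% for Poisson. You would lose the occasional huge counts that launch bursts, but also many of the empty bins that extinguish them. Bursting could thus persist, and might even become more frequent or regular.

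The sigmoid would not prevent this, since it caps the rate without stopping the climb toward that cap. Nor would adaptation, which ends bursts but wears off during silence, restoring excitability until something triggers another. Your sampling is less of a concern. Twenty one-hour runs should measure burst occupancy well, though each also contains 360,000 bins in which a burst could start.

I think there is a serious risk that the Poisson switch would give me two bursting inputs, although the actual burst rate depends on your fitted gain. Please keep negative-binomial counts in both conditions, use the fitted model for the bursting input, and make the quiet one by scaling down the positive coupling filters with a single factor. Lower it until bursts are rare in full-hour trials, which should happen once each spike produces comfortably fewer than one further spike, even with adaptation recovered. Then generate your twenty runs per condition and send each run's burst occupancy and mean firing rate, since a rate difference can itself change plasticity.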